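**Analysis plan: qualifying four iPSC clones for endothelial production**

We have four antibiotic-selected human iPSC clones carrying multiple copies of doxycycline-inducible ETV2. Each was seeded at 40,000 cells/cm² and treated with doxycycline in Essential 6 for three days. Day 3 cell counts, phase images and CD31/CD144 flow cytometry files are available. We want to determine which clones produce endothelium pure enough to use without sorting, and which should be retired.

No clone will be rejected on these data, because induction medium strongly influences purity. Essential 6 contains insulin, which can make a capable clone look silenced.

We will reseed at 100,000, 200,000 and 300,000 cells/cm² and induce nearly confluent monolayers for three days in unsupplemented DMEM/F12 with 1 µg/mL doxycycline. Clones will be ranked by day 3 double-positive fraction. Cell loss is expected, so yield per input cell will also be assessed after expansion. Because laboratories disagree about the medium effect, density-matched Essential 6 wells will test it here.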